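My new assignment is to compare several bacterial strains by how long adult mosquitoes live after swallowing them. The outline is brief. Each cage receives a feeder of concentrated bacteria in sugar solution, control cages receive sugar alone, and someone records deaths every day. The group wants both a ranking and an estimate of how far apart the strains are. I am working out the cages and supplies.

My first instinct was to allow no other liquid, so that every insect would have to take the dose. That was wrong, because it adds water restriction to infection in every cage except the controls. The ranking might survive, but the gaps could shrink by a week or so, with mild strains looking worse than they are. The evidence for that size is narrow, and the effect is not established at low doses, so I need my own comparison.

I will split one cohort so that every treatment runs with and without a separate sterile water feeder, refreshed daily. If cages run short, I will keep the condition with water. Clean sugar stays out of exposed cages.

To confirm dosing, I will plate about six guts per group from spare cages after one to two days, and repeat later. Each strain's water effect is its median with water minus its median without. Longer life at similar gut loads would suggest water stress, whereas lower loads could mean less exposure or clearance. Each condition gets its own results.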